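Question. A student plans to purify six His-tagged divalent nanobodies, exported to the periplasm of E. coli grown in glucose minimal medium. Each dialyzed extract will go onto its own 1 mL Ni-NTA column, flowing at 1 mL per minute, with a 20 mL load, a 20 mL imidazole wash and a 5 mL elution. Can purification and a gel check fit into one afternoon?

Model answer. The timetable depends on whether one wash is enough, because an impurity that binds the product and takes no stain would pass unnoticed. Nanobodies secreted by methanol-induced Pichia can acquire just such a yellow pigment, and removing it adds 20 column volumes of LDAO detergent and 30 of rinse.

That pigment, however, comes from the yeast culture. These proteins are made in bacteria and never meet Pichia medium, so no time need be allowed for it.

Each column takes 45 minutes. Running all six side by side, with equilibration, needs about an hour, and a gel with a rapid stain needs about two more. One afternoon is enough.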